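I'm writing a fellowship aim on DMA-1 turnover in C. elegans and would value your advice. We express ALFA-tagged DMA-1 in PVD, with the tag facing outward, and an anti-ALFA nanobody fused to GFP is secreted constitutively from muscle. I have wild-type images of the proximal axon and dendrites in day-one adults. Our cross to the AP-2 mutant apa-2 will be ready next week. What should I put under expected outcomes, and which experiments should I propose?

A continuously supplied nanobody marks receptor that has visited the surface, including receptor now inside the neuron. That internal fluorescence can outweigh the membrane signal, even with quenching and degradation at work. Write that you expect apa-2 animals to have less total GFP and fewer puncta in the axon initial segment.

Predicting brighter neurons from stranded receptor overlooks the lost internal pool. Steady-state brightness is S(1 + kT), for surface signal S, internalization rate constant k and internal fluorescence lifetime T. Under a complete block, S must grow (1 + kT)-fold just to maintain brightness. I would propose six experiments.

1. Lead with the source of the wild-type signal, since your prediction depends on it. Integrate punctate and diffuse green in your existing images. Then bleach both pools of directly tagged DMA-1, looking for diffusive recovery at the surface and poor recovery in vesicles. Include AP-2 and RAB-7 colocalization, because surface clusters may also stay bleached.
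2. Build a version with a red cytoplasmic tag to separate likely biosynthetic carriers, which are only red, from receptor that has been exposed, which is also green. Include a control lacking ALFA.
3. Compare genotypes for both total GFP and puncta per micron, keeping the measures separate. Treat a joint decline as probable reduced uptake.
4. Heat temperature-sensitive dyn-1 animals and controls identically, then count puncta in each region. Do not promise that they will disappear, since the evidence is inconsistent. Loss supports endocytic origin, while persistence calls for verifying the block and consulting your two-color, endosome marker and apa-2 data.
5. Show that mutants still secrete nanobody, and use red fluorescence to assess expression and trapping in the cell body.
6. Base localization claims on a direct endogenous tag, as overexpression can misroute DMA-1.

Leave the effect size open, because internal dominance is still inferred. Add that a surface-selective reporter, such as pHluorin, may brighten in the same mutant.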